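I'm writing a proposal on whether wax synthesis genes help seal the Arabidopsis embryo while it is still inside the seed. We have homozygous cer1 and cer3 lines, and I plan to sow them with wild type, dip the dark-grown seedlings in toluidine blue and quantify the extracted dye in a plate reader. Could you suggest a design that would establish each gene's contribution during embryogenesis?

Stain embryos dissected when fully expanded but still immature. An Arabidopsis cutin mutant can leak as a seedling although its embryos stain much like wild type, so your wax lines need checking at both stages. Match development carefully, because wild-type uptake drops noticeably from mid torpedo onwards. Give uninjured embryos one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween-20, then five water rinses. Wild type should exclude dye, and leaky ale1-4 should stain. Make embryo staining the proposal's main measurement, with the plate-reader assay as support.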